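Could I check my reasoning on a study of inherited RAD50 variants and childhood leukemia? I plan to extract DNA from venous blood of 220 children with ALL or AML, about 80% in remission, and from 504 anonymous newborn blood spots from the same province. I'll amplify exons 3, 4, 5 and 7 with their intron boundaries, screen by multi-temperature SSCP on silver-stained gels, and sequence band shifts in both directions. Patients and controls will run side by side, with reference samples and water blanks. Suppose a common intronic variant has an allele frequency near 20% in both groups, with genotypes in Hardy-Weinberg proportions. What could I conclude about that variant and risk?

My first thought is whether patients' blood represents their inherited genotype. Leukemic blasts can lose 5q, where RAD50 lies, and transplant recipients carry donor blood cells. But about 80% are in remission, and only a few of the rest should have both abundant blasts and that deletion. Hiding even a rise from 20% to 25% would take about 22 miscounted alleles, all in one direction. I'd exclude transplanted children, but I don't expect this to matter.

Next I wonder about SSCP missing genotypes, especially in blood-spot DNA. That matters more for discovering rare variants. This one is evidently resolved, confirmed by sequencing and run side by side in both groups, and Hardy-Weinberg proportions argue against substantial miscalling.

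Could sampling mostly children in remission hide a risk allele? It would need to worsen survival strongly, by just enough to cancel its excess among cases. That seems unlikely for a common intronic variant.

So I'd conclude that there is no evidence this variant is associated with childhood leukemia in your population. With 440 patient and 1,008 control alleles, the allelic odds ratio would be about 1.0, with a rough 95% confidence interval of 0.75 to 1.3. That argues against a per-allele effect of 1.5 or more, while leaving room for a small one, or one confined to a small subgroup such as AML. It doesn't address rare RAD50 variants or the rest of the gene.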